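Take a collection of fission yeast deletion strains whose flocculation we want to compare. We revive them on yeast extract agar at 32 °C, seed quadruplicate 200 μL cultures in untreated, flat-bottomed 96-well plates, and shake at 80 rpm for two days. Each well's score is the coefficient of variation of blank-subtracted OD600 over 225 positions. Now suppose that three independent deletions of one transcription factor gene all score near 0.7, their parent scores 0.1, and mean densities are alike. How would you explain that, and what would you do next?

A high coefficient of variation means that biomass lies in patches across the well. Under gentle shaking, adhesive cells gather into flocs with clear medium between them, whereas nonadhesive cells form a fairly even suspension or layer. Similar mean densities argue against a growth difference or a small denominator inflating the score, and three independent deletions make a stray mutation unlikely.

The score is nevertheless indirect. Floc size, position and settling all affect it, so it need not be proportional to the fraction of cells in clumps. That could reorder strains with similar scores. To explain 0.7 against 0.1, however, free cells would have to distribute very differently in all three mutants, despite sharing the parent's well geometry and shaking. Real aggregation is much more likely, although the result does not mean seven times as much flocculation.

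A second question is what holds the cells together. Losing a transcription factor such as Ace2 or Sep1 prevents daughters from separating, producing chains or branched clusters. Such small clusters are less likely than large flocs to create strong patchiness across a well, and they are easily distinguished. Typical fission yeast flocculation depends on calcium and galactose-containing surface glycans, so it is reversible, whereas cells joined by septa stay attached.

The likeliest explanation is that the factor normally represses flocculation, directly or indirectly, and its deletion raises flocculin expression. The next step is to inspect the cultures microscopically and test for dispersal by EDTA or galactose, with reaggregation after washing and restoring calcium. Comparing settling with and without EDTA would estimate the fraction flocculated. Reintroducing the gene should return the score towards 0.1. Measuring gsf2 and the pfl transcripts, then deleting the induced flocculin in the mutant, would identify the adhesin responsible.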